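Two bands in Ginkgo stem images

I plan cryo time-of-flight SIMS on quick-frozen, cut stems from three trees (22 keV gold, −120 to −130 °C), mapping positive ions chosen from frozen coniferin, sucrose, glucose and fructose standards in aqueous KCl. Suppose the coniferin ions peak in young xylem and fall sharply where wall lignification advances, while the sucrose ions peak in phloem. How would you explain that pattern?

The interpretation depends on ions chosen from standards also representing those compounds in tissue. Could other stem constituents make them ionise differently? Frozen cell sap is mostly water, with potassium as its dominant inorganic cation, so frozen aqueous KCl is a close match for the environment of these solutes. It should give the same principal potassium adducts and fragments. Coniferin and sucrose share a nominal mass of 342, but the standards let you distinguish them through coniferin's aromatic fragments. Local composition can alter ion yields, which limits conversion to absolute concentrations, but it is unlikely to create two different, anatomically coherent bands in all three trees.

Both positions fit the work of the tissues. Phloem carries sucrose from the leaves at high concentration and supplies the cambium and developing wood. Coniferin is the soluble glucoside of coniferyl alcohol, the main building block of Ginkgo's guaiacyl lignin. Young xylem cells can stockpile it until β-glucosidase releases the alcohol, which laccases and peroxidases then oxidise for polymerisation in the wall. This would drain the soluble pool just where lignification advances, although the maps record pool sizes and do not measure that flux directly.

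The best explanation is therefore that the sucrose band marks sugar transport in the phloem, while the coniferin band marks a temporary store of lignin precursor that builds up in differentiating tracheids and is used as their walls lignify.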